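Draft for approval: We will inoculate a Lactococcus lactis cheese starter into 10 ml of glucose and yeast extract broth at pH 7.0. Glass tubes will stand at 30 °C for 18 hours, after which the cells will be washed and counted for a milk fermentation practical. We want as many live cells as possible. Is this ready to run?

Comments: The cells spend the whole night in one small portion of liquid. Whatever they release stays with them, so conditions at the end may be largely of their own making. Breast cancer cells left for days in unchanged medium can lose their growth response to estradiol, probably because their secretions accumulate.

Your starter releases lactic acid. A pH that suits it in the evening could leave it dying by morning, and the class short of cells.

Haemophilus influenzae grows well in supplemented brain-heart infusion started at pH 9.0, and gives about four times the 18-hour viable count of a pH 7.5 start. Lactococcus may not tolerate that much alkali, so choose its starting pH by survival:

1. Adjust autoclaved broth to pH 7.0, 7.5, 8.5 and 9.0, and filter-sterilize.
2. Inoculate equally, on three separate days.
3. At 18 hours, measure pH and plate dilutions.
4. Write the pH giving the highest viable count into the protocol.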